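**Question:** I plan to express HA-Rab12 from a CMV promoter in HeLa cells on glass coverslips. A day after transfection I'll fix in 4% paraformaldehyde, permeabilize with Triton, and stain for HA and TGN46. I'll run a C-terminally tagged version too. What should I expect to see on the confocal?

**Best answer:** You're overproducing a protein that has both free and bound forms, and then fixing everything in place. Fixative retains both, and antibody stains both, so plentiful free molecules can drown out the structure holding the rest. Detergent added later can't remove what has been crosslinked.

For Rab12, the free form is cytosolic and the structure is the Golgi. You may well see diffuse staining with either tag, and wrongly decide that neither construct reaches the organelle. Results vary between labs, so check by comparing your planned coverslips with some emptied of cytosol before fixation.

Wash the live cells twice in cold buffer (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate). Add 40 µg/mL digitonin in that buffer for 5 minutes on ice, which opens the plasma membrane and largely spares internal ones. Wash once, incubate for 5 minutes in fivefold buffer, wash again at normal strength, and then fix. Include untransfected cells, which should show no HA signal. If extraction works, the haze will clear and leave Rab12 on a normally shaped Golgi.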